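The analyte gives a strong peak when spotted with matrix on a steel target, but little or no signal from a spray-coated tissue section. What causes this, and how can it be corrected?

The likeliest cause is ion suppression by tissue lipids and salts, followed by poor extraction from too dry a spray, or simply too little analyte.

To distinguish them, spot equal amounts of standard on and beside a control section, then spray. If only the tissue spot is weak, it is probably suppression. Wash with cold 50 mM ammonium formate for salts, or 70% then 95% ethanol for peptides and proteins, checking that the analyte stays put.

If both spots are weak, apply more matrix or spray wetter. If both are strong, pipette matrix onto your sample. Signal there points to extraction, which wetter passes should improve, while none suggests low abundance, calling for derivatization or MALDI-2.

Also check the sodium and potassium adducts, which can dominate on tissue. If signal stays weak and your spray contains an additive, compare closely spaced concentrations with plain matrix on tissue and inspect the crystals, since excess may coarsen them and cut signal.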